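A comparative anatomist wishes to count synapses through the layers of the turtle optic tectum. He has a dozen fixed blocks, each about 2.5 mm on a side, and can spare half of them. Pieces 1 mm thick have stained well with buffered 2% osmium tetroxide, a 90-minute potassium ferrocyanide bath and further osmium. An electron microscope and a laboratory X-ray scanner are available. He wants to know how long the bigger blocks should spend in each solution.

Contrast in such images comes from the metal left in membranes after all the baths are finished. Osmium enters with a time requirement of roughly t₂ = t₁(x₂/x₁)², where t is time and x is depth, so these blocks need about six times longer. Ferrocyanide, however, can take osmium out again, beginning at the exterior. Multiplying its time by six takes no account of that removal, while retaining 90 minutes risks a gradient.

Nor is there an agreed ceiling. Very long exposure at room temperature can break tissue apart, and some laboratories find damage after about 12 hours. Nevertheless, 17–22 hours followed by additional osmium can stain 2 mm brain evenly. Evidence on when damage begins is sparse and may not transfer to turtles.

A protocol validated for the specimen should be used from start to finish. Lacking one, the anatomist proceeds as follows.

1. He osmicates the spare blocks and cuts one open to verify complete penetration.
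2. He places the other five in buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 and 24 hours. All receive identical later treatment, including osmium.
3. If practical, he secures one in a sealed vial of the bath and records an X-ray projection each minute. After correcting for illumination and solution background, he plots absorption by depth and time.
4. He also follows its height, since shrinking 2% in each direction raises density about 6% with no metal gained.
5. He compares electron micrographs from each block's edge and centre. This is the deciding step, because X-ray density cannot establish membrane contrast. Pallor at the rim or around vessels, or a crumbling surface, suggests excess, whereas an indistinct core suggests insufficient time.

He then selects the briefest bath that makes synapses clear in every layer he intends to count.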